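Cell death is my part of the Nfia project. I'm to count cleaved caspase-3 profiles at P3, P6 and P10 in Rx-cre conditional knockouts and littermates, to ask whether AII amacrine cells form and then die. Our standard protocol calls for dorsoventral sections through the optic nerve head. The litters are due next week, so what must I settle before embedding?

How complete a knockout I examine depends on where I cut. Rx-cre eliminates NFIA across large stretches of nasal retina and leaves scattered positive cells elsewhere, including the AII cells that persist. Our standard plane misses nasal retina, so I could mistake healthy NFIA-containing cells for cells that tolerate its loss.

That geography comes from one colony, so I need to check ours. I'll mark nasal on every eye and reserve wholemounts for co-staining NFIA with a marker of cells that normally express it at each age. For nasal, dorsal and ventral fields, I'll divide double-positive density by the corresponding littermate density.

If dorsal and ventral ratios are higher, I'll first try nasotemporal sections, counting nasal caspase profiles separately against controls of the same age and position. NFIA loss will determine the fields, however many cells are dying or missing. This may not sharpen the death counts, so I'll keep pooled values beside them. Every block gets an orientation mark, and surviving AII cells get an NFIA stain before I interpret them.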